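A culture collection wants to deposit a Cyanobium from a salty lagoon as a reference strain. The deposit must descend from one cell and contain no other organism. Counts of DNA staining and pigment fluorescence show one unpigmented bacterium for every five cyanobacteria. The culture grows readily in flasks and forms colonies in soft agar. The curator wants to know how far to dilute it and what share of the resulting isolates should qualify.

Begin with what a drop contains. Independently dispersed cells at concentration c, sampled in volume v, give Poisson counts with mean λ = cv. Drops of 10 µL at 500, 250, and 125 cells/mL therefore average 5, 2.5, and 1.25 cyanobacteria.

With r heterotrophs per cyanobacterium, a fraction exp(−λr) of drops starts clean. For λ = 1.25 and r = 0.2, that is 78%. Repeated exponential-phase passage helps lower r. Heterotrophs should be under half of all cells, preferably under a tenth.

Starting clean is insufficient, however. In soft agar, contaminants can probably swim to colonies. In liquid, a clean cell loses the heterotrophs it often needs. It follows that we must stop movement while preserving chemical exchange, which means **completely dried spots on a membrane above living helpers**.

To build this, boil 0.3% low-melting-point agarose in sterile seawater. Add Pro99 nutrients, 1 mM fresh sodium sulfite, and 6 mM sodium bicarbonate at 45°C, then mid-exponential helper bacteria to 100,000/mL at 35°C. Pour 15–20 mL and allow at least ten minutes to set. Overlay a 0.2 µm polyethersulfone filter, immediately spot twelve drops, and dry them fully under laminar flow for 30–60 minutes. Incubate sealed and upright under normal growth conditions for four to six weeks, avoiding bottom heat and its condensation. Growth confined to separate undiluted spots or pour-plate controls calls for another helper.

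The same distribution tests clonality. If every cell grows, colonies average λ per spot and exp(−λ) of spots stay empty, or 29% at the greatest dilution. A large shortfall could mean that only clumps grew.

Finally, since some drops start contaminated, pick many separate colonies from the sparsest spots. Keep those that leave marine broth clear for three days and show no SYBR-positive, chlorophyll-free cells before or after scale-up. Experience comes from marine Synechococcus and Prochlorococcus, so these checks must establish whether the approach suits this Cyanobium.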